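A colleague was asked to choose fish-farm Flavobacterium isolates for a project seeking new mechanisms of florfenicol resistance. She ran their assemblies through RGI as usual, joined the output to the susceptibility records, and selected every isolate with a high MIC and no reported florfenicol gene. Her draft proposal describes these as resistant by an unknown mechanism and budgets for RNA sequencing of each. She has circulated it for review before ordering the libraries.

The shortlist needs checking before any money is spent, because it may contain ordinary floR carriers. RGI normally withholds hits below a gene-specific bitscore cutoff, and a handful of substitutions can put an intact floR on the wrong side. Selecting resistant isolates with empty reports would concentrate exactly those missed carriers.

She should repeat the analysis with `--include_loose` and assess protein homolog hits regardless of their label. A reasonable first filter is 80% identity or better and a length of 80–120% of the reference, with the alignment spanning most of it. As that filter is unvalidated, she should rank hits by identity, look for a natural break, and examine scores just short of the cutoff. Every assembly should also go through ResFinder with inexact matches retained, and direct alignment should decide any conflicts.

Isolates with an intact, corroborated floR then have a plausible known explanation, although sequence alone does not establish function. The others merit a search of their annotations and accessory genes, plus a separate mutation analysis, before RNA sequencing.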